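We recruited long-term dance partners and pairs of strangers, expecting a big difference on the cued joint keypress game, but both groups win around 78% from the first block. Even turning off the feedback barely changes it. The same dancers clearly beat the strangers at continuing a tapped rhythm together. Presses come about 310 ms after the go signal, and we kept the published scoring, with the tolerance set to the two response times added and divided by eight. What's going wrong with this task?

The task can most likely be won without coordinating. At 310 ms each, your rule allows a gap of about 78 ms, and two people independently reacting to the same signal will usually fall within that. This explains the immediate success and why feedback hardly matters. Rhythm continuation requires predicting and adjusting to each other, so the dancers' advantage shows there.

To confirm it, rescore each person against members of other pairs, matching trial numbers. If those artificial pairs also win around 78%, the score mainly reflects similar reaction times. Then compare real and artificial pairs on absolute press gap, which could reveal a group difference hidden by the generous threshold. If that shows nothing either, rescoring with a tighter tolerance will only make it a harder reaction time test.

For the next run, discourage racing. When computing the tolerance, replace each RT below 1.6 s with (exp(RT) − 1)/2.5, in seconds, keeping the gap in raw times. Tell pairs that responding fast is harder, withholding the formula and breakpoint. This may not help in every sample, and slow presses still earn wide margins, so pilot it and check that real pairs beat artificial ones.

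Alternatively, ask pairs to press together roughly three seconds after the cue, without counting aloud, then show who led and by how much. Use absolute gap as the outcome and a fixed win window, perhaps starting at 200 ms for piloting, because the published rule would allow 750 ms at that delay. Either way, hide their hands and mask key clicks so nobody just reacts to their partner. If you can't collect more, build on the tapping result and report the keypress null alongside it.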